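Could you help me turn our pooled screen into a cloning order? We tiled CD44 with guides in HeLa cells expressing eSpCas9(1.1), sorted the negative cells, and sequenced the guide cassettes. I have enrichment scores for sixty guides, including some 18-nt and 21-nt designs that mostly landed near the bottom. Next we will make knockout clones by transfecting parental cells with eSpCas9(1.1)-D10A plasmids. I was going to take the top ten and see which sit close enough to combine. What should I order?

Order by position, starting from all sixty. Your enrichment scores describe performance with the nuclease, and a guide near the bottom can still belong to an excellent D10A pair. That includes your 18-nt and 21-nt designs. Nicking does not require RuvC cutting, and a strong partner may help, although the explanation remains uncertain.

1. Map the opposite-strand, PAM-out combinations within about 100 bp. If there are too many, narrow the target to one shared coding exon and retain its low scorers, with strong partners where available.
2. Transfect one pair per well with your nickase, on three independent occasions. Add non-targeting and single-guide wells with equal total DNA.
3. Record the transfected fraction near day 3 and stain for CD44 near day 10. Subtract background from the negative fraction, then divide by the transfected fraction.
4. Retire a guide only if every pair containing it clearly loses.
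5. Retest the best pairs and sequence amplicons covering both nicks.

Rescue is documented at few targets, and two inactive guides may well stay inactive together. These wells will tell you which combinations work.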